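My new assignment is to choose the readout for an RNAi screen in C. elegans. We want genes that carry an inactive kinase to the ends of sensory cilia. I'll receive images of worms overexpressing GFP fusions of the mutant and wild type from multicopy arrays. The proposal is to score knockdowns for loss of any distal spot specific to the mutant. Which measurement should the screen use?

Every hit will inherit whatever that spot means. If it depends on GFP, I could spend months finding genes that position one fusion. A normal-looking wild type won't reassure me, because an overproduced mutant can respond to its tag when the wild type doesn't. The evidence is qualitative, from one Tetrahymena kinase, so I need to check in worms. More GFP lines can't do that.

Before ordering the library, I'll remake both fusions with mCherry, which is monomeric and unrelated, preserving promoter, linker, position and background. I'll verify that the red wild type is active, image all four together at similar expression, and compare base-to-tip profiles within each color.

If the spot holds, I can screen on it, with overproduction as a caveat. If it goes, it's tag-dependent, and I won't know which color to believe. I'd try staining untagged mutant at the same level, with null worms for background.

I'll score shaft spreading separately, since it might hold regardless. The readout will be a mutant feature common to both colors, and without one the screen waits.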